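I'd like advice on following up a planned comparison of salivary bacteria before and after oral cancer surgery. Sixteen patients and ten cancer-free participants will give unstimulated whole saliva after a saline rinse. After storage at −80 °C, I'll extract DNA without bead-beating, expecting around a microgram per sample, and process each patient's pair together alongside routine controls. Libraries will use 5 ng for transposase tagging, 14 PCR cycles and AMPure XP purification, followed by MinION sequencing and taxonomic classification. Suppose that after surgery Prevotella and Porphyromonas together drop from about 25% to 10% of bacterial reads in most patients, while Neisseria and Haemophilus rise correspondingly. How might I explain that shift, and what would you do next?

Let's put Prevotella and Porphyromonas on the left as anaerobes of plaque, pockets and tongue coating, and Neisseria and Haemophilus on the right as oxygen-tolerant residents of oral surfaces. Before we explain the movement between them, could the workflow produce it?

Reagent DNA does get amplified, but we expect about a microgram per extract. Even if only a tenth is bacterial, that is roughly 100 ng against a likely background of picograms. Taking 5 ng for the library preserves that ratio, and 14 cycles amplify both. Moving fifteen percentage points would take contamination on the order of ten nanograms or more, preferentially in postoperative samples. With pairs processed together and controls alongside, that is implausible.

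Skipping bead-beating will underrepresent tough Gram-positive cells. However, all four of our genera are Gram-negative and lyse readily, and both visits get the same treatment, so it won't explain this exchange.

What we can't tell from percentages is which side moved. Anaerobes could have declined, the others could have grown, or both. That affects the explanation, although the change in composition stands.

So we should read this as a real shift towards a more oxygen-tolerant community. The likeliest explanation is loss of anaerobic habitat, because surgery removes ulcerated, poorly oxygenated, protein-rich tumour surfaces. Perioperative antibiotics, antiseptic rinses, dental extractions and altered diet could push the same way, so we can't yet credit tumour removal alone. Next, we should run total 16S and genus-specific qPCR on the existing extracts, expressed per millilitre of saliva, and compare each patient's shift with their treatment and dental records. We should also see whether patients move towards the ten cancer-free profiles, and resample at roughly three and six months, noting any radiotherapy. Persistence would favour lasting habitat change, while a rebound would favour temporary effects of perioperative care.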